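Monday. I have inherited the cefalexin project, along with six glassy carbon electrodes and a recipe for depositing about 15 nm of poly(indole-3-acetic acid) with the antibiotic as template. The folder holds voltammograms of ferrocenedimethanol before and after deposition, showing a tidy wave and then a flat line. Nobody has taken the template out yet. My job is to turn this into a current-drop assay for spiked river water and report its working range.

The usual choice would be to keep that fast, neutral probe for its large baseline and freedom from charge effects, but its flat line describes a film I will never measure samples with. Extraction opens pores and could halve the thickness. If the probe then reacts freely, refilling the sites will hardly register. Hexaammineruthenium has the same weakness.

I need something the emptied film still obstructs, so I will start with ferricyanide. The carboxylates may repel it, or it may need a closer approach to transfer electrons. Those explanations remain unseparated.

First, I will make imprinted and template-free films identically, saving peaks from the bare, polymerized, extracted (I₀) and rebound (I) stages. Each reading will use 10 mM ferricyanide in phosphate buffer at pH 7.4, with differential pulse scans from +0.55 to −0.30 V versus Ag/AgCl and 100 mV, 50 ms pulses at 20 mV/s.

For extraction, I will try stirred 0.1 M NaOH for 30 minutes, since methanol or a longer soak can weaken rebinding. I want substantial but clearly incomplete recovery. Reaching the bare current would suggest damage or an unsuitable probe.

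After reading I₀, I will rinse with a fixed volume of water, stir in probe-free sample until the response levels off, around 30 minutes, then rinse identically and read I.

My score is S = (I₀ − I)/I₀, and I will pick conditions by its size and its lead over the control. Both film types get calibrated against log concentration from 10 to 1000 nM, because similar slopes would point to largely nonspecific binding. Every measurement gets a new film, as re-extracted ones can be erratic. Then come blanks, river water spike recoveries, and challenges with cefadroxil, cefaclor and ampicillin.

The case for ferricyanide is narrowly based. If it stays completely blocked, or I change the film's charge or grow it thicker, I will take all three probes through the four stages.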